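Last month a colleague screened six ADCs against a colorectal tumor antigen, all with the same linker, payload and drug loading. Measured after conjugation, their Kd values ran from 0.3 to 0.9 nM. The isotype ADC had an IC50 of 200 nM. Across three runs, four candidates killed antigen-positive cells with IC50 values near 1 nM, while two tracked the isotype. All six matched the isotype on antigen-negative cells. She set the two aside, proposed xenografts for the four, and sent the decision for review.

Her decision is sound. Matching the isotype can mislead when background killing occurs at concentrations well below a candidate's Kd. The cells then die before the antibody has engaged much target, and a moderate, fast-dissociating binder that might excel in animals looks inactive.

Here, all six bind below 1 nM and the isotype IC50 is 200 nM. Occupancy at that concentration, estimated as C/(C + Kd), is 200/200.9 for the weakest binder, or more than 99%. Even at 10 nM it exceeds 90%. Each candidate had a wide concentration range in which to show targeted killing, and two did not. That points to a real delivery problem, such as poor uptake or unproductive trafficking. Setting them aside also removes no moderate binder from the panel.

She can proceed as usual.

1. File the replicate curves and controls, and record the two as lacking target-dependent killing. They need no animal arms.
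2. Complete the normal release checks on the remaining four, confirming specific cell binding, internalization and conjugate quality for the batches to be dosed.
3. Randomize mice with established tumors to the four candidates, vehicle and the isotype ADC. Use equimolar doses and keep drug loading matched, so that differences can be attributed to the antibodies.
4. Reduce doses about threefold at a time until the candidates separate, since all four may suppress growth at the top dose. Watch for regrowth over six to seven weeks.
5. Collect satellite tumors at 24–72 hours for human IgG staining, and follow circulating antibody for three weeks or longer to help explain any differences.
6. Nominate the conjugate that combines durable control at a low dose with acceptable tolerability.

The shortlist of four is approved as submitted.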